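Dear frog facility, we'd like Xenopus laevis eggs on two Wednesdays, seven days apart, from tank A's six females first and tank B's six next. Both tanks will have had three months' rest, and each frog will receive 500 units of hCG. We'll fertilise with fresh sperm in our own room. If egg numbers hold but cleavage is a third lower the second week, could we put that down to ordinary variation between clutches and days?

Two orders a week apart can mean drawing twice on one source, in which case a steady count may conceal a systematic change in quality. Females re-induced after seven days lay about as much as before, but we allow for roughly two-thirds of their previous cleavage proportion, a less certain effect whose cause is unknown.

It requires the same frog to ovulate twice, however, and tank B will have had no part in the first Wednesday. Ordinary variation is therefore a reasonable reading, as clutches differ widely and each day has its own sperm. Those figures alone wouldn't identify a fault. Use your usual cleavage estimate and the same number of dishes on both days.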